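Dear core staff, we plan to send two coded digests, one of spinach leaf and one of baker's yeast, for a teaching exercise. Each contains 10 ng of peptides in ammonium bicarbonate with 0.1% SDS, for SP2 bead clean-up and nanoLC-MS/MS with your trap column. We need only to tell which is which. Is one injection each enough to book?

Dear colleague, a tiny sample carrying a processing reagent always makes me pause, since leftovers can suppress a later step. In sequencing preparation, an enzyme that opens hairpin adapters works poorly in the unpurified joining reaction, probably for that reason.

To mislead you, though, interference would have to erase nearly all the distinguishing peptides. Losses can be severe: 1% SDS at 10 ng removes about three quarters of identifications, although 250 ng tolerates 5%. For deep coverage, we would choose 0.01–0.1% mixed-length polyethylene glycol instead, which can more than cancel clean-up losses.

Your 0.1% may cost a few percent, but that cannot make spinach match yeast. Send the digests as planned and book one injection each. We will run ordinary SP2 and search both against the two proteomes.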